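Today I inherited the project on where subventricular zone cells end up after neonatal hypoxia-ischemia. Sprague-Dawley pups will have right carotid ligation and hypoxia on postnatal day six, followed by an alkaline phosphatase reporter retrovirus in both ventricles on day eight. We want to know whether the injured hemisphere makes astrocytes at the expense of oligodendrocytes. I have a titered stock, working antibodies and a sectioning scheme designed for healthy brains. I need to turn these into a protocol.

I should start with what the virus can infect on day eight. It needs accessible, dividing cells, and most of those are progenitors that are vulnerable to the insult. Stem cells survive and multiply, but they are probably too rare to fill the gap so soon. I therefore expect fewer labeled cells on the right, and the existing scheme would undersample them.

First, I will collect pilot brains 48 hours after injection, while most labeled cells are still in the subventricular zone. The right count divided by the left gives R. I will budget roughly 1/R times as much injured tissue, so an R of one third would mean three times as much. The evidence covers just one model and injection time, which makes my own estimate essential.

Second, I will measure R again at the endpoint. A low starting value suggests fewer founders or very early death, while a later decline suggests poorer survival or expansion. To help distinguish these, I will count dividing cells in littermates on injection day and stain for apoptosis afterward.

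Third, I will include hypoxia-only shams. The left hemisphere also experiences low oxygen, and I need to know that it is a fair reference.

Fourth, after about three weeks, I will classify labeled cells using GFAP for astrocytes and GST-pi for oligodendrocytes. Weakly stained and double-negative cells will stay separate because they may be immature.

Fifth, I will present every fate as a fraction and as a count adjusted for the tissue sampled. The ratio of counts equals R × (injured fraction / contralateral fraction), with R from the same region and age. If the astrocyte share doubles, I can claim more labeled astrocytes only when R exceeds 0.5.

Finally, I will ask whether selective death of founders or their progeny could explain the pattern before I write that any cell changed its fate.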